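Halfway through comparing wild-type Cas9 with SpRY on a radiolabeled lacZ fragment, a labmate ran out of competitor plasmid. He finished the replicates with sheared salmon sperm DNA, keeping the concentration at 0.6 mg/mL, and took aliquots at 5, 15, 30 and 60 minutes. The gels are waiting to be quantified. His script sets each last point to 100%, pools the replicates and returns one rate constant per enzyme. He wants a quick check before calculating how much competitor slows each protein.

Changing the competitor made these two different experiments, and he should not pool them. At this concentration, salmon DNA can be much more inhibitory than plasmid. He should expect wild-type to rise early and stall with most substrate uncut, although its fast rate constant may resemble that in plasmid. His script would stretch that low plateau into apparently complete digestion. SpRY will probably sit at baseline, where the script would be fitting noise.

The first repair is to express product as a share of all radioactivity in the lane and let the exponential fit find its own amplitude. That value belongs next to every rate. Empty product lanes support only a detection limit.

Next, he should test each competitor on its own at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, adding ribonucleoprotein to the premixed DNAs. Sampling should begin within seconds, since five minutes may miss the rise, and continue for about two hours. He can then compare the proteins, one competitor at a time, at a concentration where both give quantifiable bands.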